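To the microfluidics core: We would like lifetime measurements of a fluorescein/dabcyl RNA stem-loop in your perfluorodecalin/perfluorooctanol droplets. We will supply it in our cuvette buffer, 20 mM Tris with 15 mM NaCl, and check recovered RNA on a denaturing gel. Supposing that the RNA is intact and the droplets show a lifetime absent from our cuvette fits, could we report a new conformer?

Degradation would be most people's first thought, but your gel covers that.

What concerns us is that the new signal would appear only after the sample had acquired a new surface. Contact with another phase can change how a reporter behaves, under conditions that are harmless in bulk.

In our carrier, a similarly labelled DNA hairpin gives distorted decays at low salt, although salt has no effect on it in a cuvette. The interface is the probable source. For your RNA this is only a suspicion, but at 15 mM NaCl you might be naming a conformer that doesn't exist in free solution.

Raising the salt cures the DNA case, so please start with 150 mM NaCl in all aqueous feeds. Record fresh cuvette decays in that buffer, since salt may change RNA folding itself. If the extra lifetime is this artefact, it should fade as the two formats converge. If it stays, we will go higher in salt, then try a better-passivating surfactant and compare again. Hold the claim until then.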